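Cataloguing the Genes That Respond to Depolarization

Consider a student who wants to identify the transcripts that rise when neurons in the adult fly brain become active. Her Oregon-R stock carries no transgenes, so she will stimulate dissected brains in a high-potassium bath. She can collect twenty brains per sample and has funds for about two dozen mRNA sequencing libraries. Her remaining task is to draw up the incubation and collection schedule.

Leave the brains in high KCl for about 90 minutes before lysis. The familiar one-hour harvest belongs to optogenetic and thermogenetic experiments, and the response to potassium is slower, for reasons still unknown. At one hour, the markers hr38 and sr have risen only modestly, and most induced genes are stress genes. A catalogue made then would largely describe stress.

Prepare saline with 85–90 mM KCl, lowering NaCl equally to maintain osmolarity. Incubate without interruption and lyse immediately. Collect both freshly dissected brains and brains held in normal saline for the same period, since incubation itself alters expression.

The recommended time rests on limited evidence and may precede the peak. Where material permits, run a qPCR pilot at 60, 90 and 120 minutes. Select the earliest point at which hr38 stands clearly above controls and stress transcripts no longer dominate.

Finally, inspect the sequencing results. A short list rich in heat-shock genes, with weak markers, suggests premature collection. Confirm promising candidates with another stimulus, because only a small minority respond to all three kinds.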